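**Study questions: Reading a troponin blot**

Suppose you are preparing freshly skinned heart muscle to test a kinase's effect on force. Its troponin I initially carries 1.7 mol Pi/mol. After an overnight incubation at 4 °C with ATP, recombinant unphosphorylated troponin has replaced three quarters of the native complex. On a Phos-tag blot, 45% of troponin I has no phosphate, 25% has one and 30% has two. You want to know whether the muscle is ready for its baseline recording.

**1. How does this band pattern arise?**

Some phosphate remains on native troponin I. More is probably added to the incoming protein by kinases that survive skinning and work in the cold without added cAMP. This explanation is inferred, and the enzyme has not been identified.

**2. How can you tell that incomplete replacement is not the whole explanation?**

Leftover native protein predicts (1 − 0.75) × 1.7, or about 0.43 mol Pi/mol. The bands give 0.25 + 2 × 0.30 = 0.85, twice as much. Even singly phosphorylated troponin I can reduce calcium sensitivity, so recording now risks underestimating your kinase's effect.

**3. What should you do, and when?**

Dephosphorylate after exchange, because earlier treatment leaves all night for phosphate to return. Rinse the mounted muscle three times in ATP-free rigor buffer, then three times in rigor buffer with 1 mM MnCl₂ and no EGTA. Add lambda phosphatase at 3,000 units/mL for an hour at room temperature. Follow with three ten-minute rinses in relaxing solution, set sarcomere length and record without delay. Blot a parallel preparation, aiming for under 0.1 mol Pi/mol.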